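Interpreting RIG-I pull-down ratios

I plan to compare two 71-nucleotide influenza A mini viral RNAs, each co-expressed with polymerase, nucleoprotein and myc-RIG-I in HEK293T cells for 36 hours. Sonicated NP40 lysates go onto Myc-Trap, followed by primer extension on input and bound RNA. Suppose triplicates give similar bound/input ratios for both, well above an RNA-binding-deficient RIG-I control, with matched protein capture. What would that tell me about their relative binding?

Primer extension counts the RNA that stays with the beads, and dividing by input corrects for unequal accumulation. If neither RNA bound RIG-I, recovery through sticky beads, polymerase or nucleoprotein should resemble your binding-deficient control. Your enrichment, with matched protein capture, argues against that.

Another RNA-binding protein, such as IFI16, could conceivably assist or bridge recovery. To create a false tie, however, it would have to favour the weaker binder by just enough to cancel a real difference. HEK293T cells generally express little IFI16, your RIG-I is overexpressed, and short triphosphorylated panhandles bind RIG-I directly, so I would not expect it to matter.

Abundant RIG-I could also compress affinity differences, including through binding after lysis. That would matter most if nearly all accessible RNA were captured, so check the fraction recovered. It limits claims about dissociation constants more than your comparison of association.

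I would conclude that both RNAs associate specifically with RIG-I, to a similar extent per input molecule under these conditions and within your assay's precision. That does not establish identical affinities or equal activation. If they induce different amounts of interferon, a gross difference in RIG-I association is an unlikely explanation.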